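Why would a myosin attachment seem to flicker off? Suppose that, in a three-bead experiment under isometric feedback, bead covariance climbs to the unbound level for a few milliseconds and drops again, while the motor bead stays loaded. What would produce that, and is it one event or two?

Such rises have been seen with cardiac myosin on one instrument, and even peak-to-peak detection can count them as detachments. The reason is unknown. Bound myosin might change conformation, feedback might move both beads, or myosin might rebind before force relaxes.

Before filtering or measuring, compare the force with unambiguous detachments at similar load. One workable, untested rule merges only gaps under twice the covariance window with no return to baseline. Count one event if yours qualifies and force holds longer than after real release. If it's too brief to tell, report both fits.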